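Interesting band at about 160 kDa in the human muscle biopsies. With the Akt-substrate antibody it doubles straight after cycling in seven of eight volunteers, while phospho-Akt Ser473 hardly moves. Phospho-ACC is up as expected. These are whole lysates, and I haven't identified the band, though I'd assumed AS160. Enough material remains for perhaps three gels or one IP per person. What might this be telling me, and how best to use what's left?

My best bet is that a kinase other than Akt, probably AMPK, is phosphorylating AS160 or its relative TBC1D1. The antibody recognises a motif shared by several kinases, and your phospho-ACC fits AMPK activation. Both proteins run near 150 to 160 kDa and respond to exercise. Flat Ser473 doesn't exclude Akt, though, since Thr308 tracks activity better and you could have missed a transient peak.

I'd identify the band first, without committing everyone's material. Optimise an AS160 IP on spare muscle, then pool a little from several responders, keeping rest and exercise separate. Roughly 200 to 300 µg per IP is a reasonable start. Run input, eluate and depleted supernatant with an IgG control, and probe with the Akt-substrate antibody, then for total AS160.

If the band follows AS160 into the eluate and leaves the supernatant, you have your answer. If it stays despite good depletion, immunoprecipitate TBC1D1 from that supernatant. Should both fail, try a motif antibody IP and mass spectrometry.

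Spend the remainder on individual paired samples, prioritising site-specific antibodies such as AS160 Ser588 and Thr642 or TBC1D1 Ser237, with their totals. Cut the membranes so the lower portions give you Akt Thr308 and AMPK Thr172 from the same gels. Include the nonresponder, and check whether their phospho-ACC rose. These data can implicate AMPK, but proving it would take inhibition or knockout in a model system.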